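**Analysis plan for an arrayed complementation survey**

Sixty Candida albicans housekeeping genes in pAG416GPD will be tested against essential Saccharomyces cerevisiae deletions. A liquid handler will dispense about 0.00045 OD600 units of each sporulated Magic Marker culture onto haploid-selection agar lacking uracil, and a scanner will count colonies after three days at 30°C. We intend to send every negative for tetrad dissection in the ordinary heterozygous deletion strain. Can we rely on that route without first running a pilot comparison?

Yes. Dissection from the ordinary heterozygote recovers rescues that this plating misses, and no negative call will rest on the scanner alone. The misses can amount to about a third of real rescues and include both partial rescue and rescue by the native gene.

Each construct will be dissected beside empty vector and the native gene on nonselective medium, and the plates will be kept about a week. Empty vector must yield no more than two survivors per tetrad, and the native gene must rescue.

We will score a spore as rescued when G418 resistance shows the deletion and failure on 5-FOA shows dependence on the plasmid. Small colonies and three-survivor tetrads qualify. Colonies consistently smaller than those with the native gene will indicate partial rescue. A negative will require plenty of wild-type spores that grow without uracil and no rescued deletion spores.

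Plating performs differently from lab to lab, so any later cut in dissections would require our own parallel comparison, with matching calls and passing native controls. For this survey, we will skip the pilot and dissect every negative.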